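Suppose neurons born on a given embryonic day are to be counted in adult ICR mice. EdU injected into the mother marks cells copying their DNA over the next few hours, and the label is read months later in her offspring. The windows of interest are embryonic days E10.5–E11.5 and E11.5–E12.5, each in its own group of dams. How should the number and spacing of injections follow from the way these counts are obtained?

Countable cells equal surviving offspring multiplied by labeled cells per animal. Adding pulses raises the second factor, which is useless if the first approaches zero.

Survival differs by day. In ICR mice, dosing every four hours at E10.5–E11.5 brings over half the pups to adulthood, whereas frequent dosing at E11.5–E12.5, probably identically timed, leaves almost all stillborn or abandoned.

Therefore, secure survivors for each day first. With 15 mg/kg per injection, give six injections four hours apart on the earlier day, and four injections six hours apart on the later one.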